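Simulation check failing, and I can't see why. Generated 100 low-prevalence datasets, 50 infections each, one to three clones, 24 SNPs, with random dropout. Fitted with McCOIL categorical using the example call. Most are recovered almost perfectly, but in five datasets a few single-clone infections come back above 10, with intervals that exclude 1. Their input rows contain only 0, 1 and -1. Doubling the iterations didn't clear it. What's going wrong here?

The likeliest problem is that the example call allows far more clones than your data contain, with maxCOI = 25 and every infection starting at M0 = 15. At low prevalence, a generous ceiling can give occasional single clones very high estimates, especially rows with many missing or minor-allele calls.

At high COI, nearly every locus should be heterozygous, so the model explains your 0s and 1s as miscalls through e2. That fits poorly, but for a clone carrying several rare alleles, intermediate values can fit even worse. The sampler moves in small steps, so it can sit on a local peak despite extra iterations, with an interval describing only that peak. Poorly estimated allele frequencies may also contribute, since they are fitted jointly with COI. Which matters more is uncertain.

Rerun the five datasets with maxCOI = 4 and M0 = 1, and tabulate missing and minor-allele calls in the affected rows. To separate the causes, also keep the old ceiling and try M0 = 1, 3 and 15, a few seeds each. Then calculate one bad row's likelihood at each COI from 1 to 25, using both true and fitted allele frequencies. A highest peak at 1, a dip and a lower plateau suggest trapping, while a peak that moves with the fitted frequencies implicates those. Rerun all 100 with the lower ceiling and M0 = 1, using 10,000 iterations and 1,000 burn-in. Check that three-clone infections still climb properly and that the bad rows return to 1 instead of sitting at the ceiling.

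If errors remain, check how you join estimates to the truth. The default thresholds drop samples and sites with fewer than about 20 calls, which is easy to trigger with 24 SNPs and dropout, so match by sample name. Also check that e1 and e2 reflect the errors you simulated.

Knowing the true maximum flatters this check. For real data, take the ceiling from independent local genotyping or report several, since too low a ceiling hides complex infections. Keep the multiple starts and automatically flag any sample with no heterozygous calls and an estimate above 2.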